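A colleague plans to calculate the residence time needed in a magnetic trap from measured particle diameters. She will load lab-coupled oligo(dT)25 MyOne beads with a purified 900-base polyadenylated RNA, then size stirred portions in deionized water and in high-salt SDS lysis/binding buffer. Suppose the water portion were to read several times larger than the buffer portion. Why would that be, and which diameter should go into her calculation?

She would be measuring clumps. These beads aggregate within minutes in water despite stirring, yet remain single in the stirred buffer, the reverse of what salt screening predicts. The cause is unsettled: RNA might link beads, or coupling might leave them sticky, and protection could come from SDS, salt or pH. Because clumps are captured more readily, their diameter would give too short a residence time. She should probe-sonicate after storage and before every test, then use the diameter measured in buffer and test the trap in that same liquid.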